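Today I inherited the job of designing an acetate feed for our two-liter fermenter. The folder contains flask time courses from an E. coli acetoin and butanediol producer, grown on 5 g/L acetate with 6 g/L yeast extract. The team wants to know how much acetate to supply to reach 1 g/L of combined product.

Cells given this much extract can make almost the same amount of product without acetate. I can expose that with an acetate-free control, but getting conversion worth feeding requires another medium.

I'll start over with buffered minerals, trace metals, vitamins, 5 g/L acetate and about 0.9 g/L aspartate, ideally in an ldhA adhE deletion host despite the aeration. Aspartate goes in once, and later pulses contain only acetate. My net yield will be (product with acetate − product without) / acetate consumed. Dividing the target by that gives a provisional acetate requirement.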